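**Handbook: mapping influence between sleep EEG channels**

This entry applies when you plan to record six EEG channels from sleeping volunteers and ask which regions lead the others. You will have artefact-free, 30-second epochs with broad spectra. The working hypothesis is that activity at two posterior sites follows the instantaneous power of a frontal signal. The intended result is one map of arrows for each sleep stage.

Run partial mutual information on mixed embedding (PMIME) alongside partial directed coherence (PDC). Power is a squared quantity, and in a five-channel simulation, two squared outputs from one source fill PDC's map with false arrows while PMIME remains nearly correct.

1. Compute PMIME using nearest neighbours and a 5-sample maximum lag, lengthened to cover slower influences. Draw every nonzero score, since unselected channels score zero.
2. Compute PDC for comparison, using 100 phase-shuffled surrogates and p < 0.05. Passing this test does not protect against the false arrows.
3. Generate about 100 artificial epochs matching your channel count, duration and spectra, with two realistically strong quadratic frontal outputs, plus an all-linear control. Tally both methods' invented and missed arrows. Findings vary between laboratories, so this montage needs its own check.
4. Retain PDC for linear links if false arrows are rare in both sets. If they are common, standardise the channels and try iterative amplitude-adjusted surrogates. This repair is unproven, so accept it only if false arrows become rare and true linear ones remain.
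5. Otherwise, publish the PMIME map if it passed step 3, and mark the network unresolved if it did not.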